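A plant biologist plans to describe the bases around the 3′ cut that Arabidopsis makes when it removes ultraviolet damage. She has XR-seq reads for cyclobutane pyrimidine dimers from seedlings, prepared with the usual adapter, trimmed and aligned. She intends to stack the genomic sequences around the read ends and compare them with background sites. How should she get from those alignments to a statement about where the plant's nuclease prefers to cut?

Start with what sets a read's end. The plant excises a fragment, adapters are ligated, PCR copies the product, and software removes whatever looks like the 3′ adapter. The last remaining base marks the incision only if the whole insert survives these steps.

Now consider an insert containing the adapter's first three bases. If a primer misprimes there, those bases will look like the start of the adapter and be trimmed away. The shortened read keeps its 5′ end and aligns well, so mapping quality cannot expose it. Its lost bases, however, still lie next to it in the reference.

Such reads would therefore be followed in the genome by the adapter's first three bases. Short reads in human dimer libraries carry this signature far more often than chance, and Arabidopsis libraries carry it more weakly. Mispriming is the likely cause, although overly aggressive trimming could leave the same mark. Stacking every read end risks crediting the plant's nuclease with a motif that comes from the adapter.

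The procedure follows from where the evidence lies.

1. Write each alignment as a zero-based interval [s, e), with e excluded.
2. For a plus-strand read, fetch the reference at [e, e + 3). For a minus-strand read, fetch [s − 3, s) and take its reverse complement.
3. Discard the read, whatever its length, if this triplet equals the first three bases of the 3′ adapter. The read's own last bases are not what is tested.
4. Exclude background sites by the same rule. Step 3 also removes genuine ends that match by chance, so an untouched background would make the nuclease appear to avoid that triplet.
5. Recalculate base frequencies around the retained ends.

The cleanup is partial, so a lingering resemblance to the adapter's first two bases remains suspect. She should build the seedling motif from the filtered reads and the equally filtered background.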